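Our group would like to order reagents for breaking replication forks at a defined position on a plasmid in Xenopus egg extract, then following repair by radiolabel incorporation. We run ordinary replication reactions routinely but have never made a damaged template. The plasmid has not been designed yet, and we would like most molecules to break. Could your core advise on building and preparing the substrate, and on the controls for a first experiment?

We would use a 3 to 5 kb plasmid with tandem nicking enzyme sites shielded by Tet repressor (TetR). Extract rapidly ligates bare nicks, whereas TetR preserves them without stopping forks, so nearly all molecules break. Avoid stacking Cas9 nickase targets to raise breakage, since this can suppress the repair synthesis you want to measure, probably because Cas9 stays bound.

Alternate six tet operators with five Nb.BsmI sites, repeating every 23 bp and all facing the same way, since nicks on opposite strands can break the plasmid outright. Remove other BsmI sites. Add restriction sites that release a target fragment of about 1 kb and a distinguishable backbone fragment. Forks will arrive from both sides, so for single-ended breaks, include an adjacent array of about 48 lac operators to block one fork with LacI. Expect completed synthesis only when forks converge.

Order Nb.BsmI, TetR, geminin and alpha-32P dATP. Nick clean supercoiled plasmid and gel-purify the open circles to remove the enzyme. Prebind TetR for an hour before licensing, and add it to the replication extract too.

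For the first experiment, compare unnicked plasmid with TetR, nicked plasmid with and without TetR, and nicked plasmid with TetR plus geminin added before licensing. Unnicked plasmid reveals roadblock effects, omitting TetR gives the no-collapse control, and geminin reveals labeling independent of replication. Sample at 0, 10, 20, 30, 60 and 120 minutes, and purify with phenol/chloroform, since spin columns lose large repair products. Run the DNA uncut and digested, and normalize the target fragment to backbone, counting slightly shortened products because repair often deletes repeats. Only one sister breaks, so with converging forks, even complete collapse without repair can leave 50% of the control signal.

If you need Cas9, use one target and a dead Cas9 control. D10A nicks the strand paired with the guide, while H840A nicks the displaced strand but is more prone to double-strand cutting. Assemble Cas9 with a slight excess of guide for 10 minutes at room temperature, and add it for the last 10 minutes of licensing. Breakage will be partial and noisy, so plan about six replicates and test against a no-repair baseline of 1 − f/2, where f is the fraction of plasmids broken.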